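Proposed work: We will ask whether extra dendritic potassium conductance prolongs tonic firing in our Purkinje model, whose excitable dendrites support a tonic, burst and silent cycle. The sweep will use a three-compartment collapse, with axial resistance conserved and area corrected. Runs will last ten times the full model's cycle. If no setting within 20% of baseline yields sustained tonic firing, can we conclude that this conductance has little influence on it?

Reviewer's comment: Many readers will ask whether the runs are too brief, but ten cycles' worth is ample. My concern is that the simplification changes the path between two regions that each make spikes. Combining branches shortens that path, and scaling the membrane leaves it short. A mode that depends on the regions being partly independent may be gone before any parameter is varied.

For this cell, that mode is the very one you want to measure. Expect a short Purkinje model to pass straight from silence to bursting, probably because the soma immediately overrides the potassium current that keeps dendritic calcium spikes in check. A flat sweep could thus lead you to dismiss the current on which tonic firing depends.

Please rebuild the baseline with the lost distance restored, since loading the short model with more dendrite will not do it. Place one long, thin, active coupling compartment between the soma and three successive dendritic cylinders. Try 400 µm by 3 µm, bearing in mind that these come from a single hand-tuned model and that the right length depends on your axial resistivity. Recalculate the area factor after each adjustment. Add length if bursts start immediately, but explore shorter couplers as well as longer ones if bursts disappear. Begin the sweep once all three phases match the full model, with no calcium spikes during tonic firing and one per burst.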